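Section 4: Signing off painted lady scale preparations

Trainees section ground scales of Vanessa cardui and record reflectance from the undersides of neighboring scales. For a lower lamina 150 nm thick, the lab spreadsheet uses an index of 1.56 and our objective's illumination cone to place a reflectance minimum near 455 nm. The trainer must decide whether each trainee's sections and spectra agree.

1. Look for the minimum around 495–535 nm. Real troughs and peaks usually fall 40–80 nm beyond calculated wavelengths, mimicking 20–25 nm of additional chitin, so demanding 455 nm would fail good work.
2. Do not order recutting for a steady shift of that size. Tilt contributes too little, and deducting the metal coat worsens agreement.
3. Investigate wrong shapes or erratic shifts, since those are unexpected.
4. Set final limits from our own paired measurements across several thicknesses, confirmed on independent specimens, because evidence from other groups is mixed.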